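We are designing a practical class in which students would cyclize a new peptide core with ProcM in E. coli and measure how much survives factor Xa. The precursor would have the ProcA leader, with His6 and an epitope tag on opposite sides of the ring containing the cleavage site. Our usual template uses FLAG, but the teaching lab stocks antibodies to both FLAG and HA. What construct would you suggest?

Build it with HA and His6. In a similar reporter that works with NisBC, FLAG leaves ProcM making no resistant product, while HA allows detectable ring formation. That is not established for your core, but either antibody suits you, so copying the FLAG template is a needless risk.

Have students express the peptide with and without ProcM, capture His6 and detect HA. Given a good undigested signal, they should calculate 100 × digested ÷ mock-digested signal and count resistance that depends on ProcM as evidence of the ring.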